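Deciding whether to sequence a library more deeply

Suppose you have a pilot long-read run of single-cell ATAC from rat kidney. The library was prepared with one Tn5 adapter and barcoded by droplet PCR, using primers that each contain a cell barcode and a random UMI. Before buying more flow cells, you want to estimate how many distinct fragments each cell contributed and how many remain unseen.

A saturation curve is only as sound as its molecule counts. One might treat a read's two UMIs as independent labels and reject identical pairs as impossibly unlikely. That would remove around half the usable reads, because about four fifths of doubly tagged reads normally match. The adapters on a strand can pair, probably allowing its untagged 3′ end to copy its own tag. This explanation is inferred, and the fraction may vary between platforms, so measure it in the pilot.

Orient both tags alike, reconcile their cell barcodes and set aside conflicts. Plot UMI edit distances, then place a cutoff between the two peaks that admits few pairs shuffled within cells. Let matching copies correct each other, and keep unmatched and singly tagged reads too.

Next, define a fragment by its cell barcode and insertion coordinates. Repeated priming may attach new UMIs to one fragment, so counting UMI pairs can exaggerate complexity. Finally, subsample the reads and plot distinct fragments per cell against depth. Further sequencing is worthwhile if the curve is still climbing steeply.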